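Read the current late, and you might decide that trypsin barely activates the sodium channels in a mouse kidney tubule. In fact, the current peaks within about five minutes and then sags, probably because channels are degraded. Physiologists therefore read it at a fixed early time, alongside mock-treated cells. Waiting for any signal to settle can mean waiting until the effect has gone.

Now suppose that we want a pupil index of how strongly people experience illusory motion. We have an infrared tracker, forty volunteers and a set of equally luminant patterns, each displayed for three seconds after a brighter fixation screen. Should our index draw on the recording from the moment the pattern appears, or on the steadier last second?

With the last second alone, we again leave a gap in which a response can come and go. The pattern is our trypsin, and the passing surge of current corresponds to a brief constriction, though the mechanisms are unrelated. Since the pupil starts widening again at about one second, a strong responder could look like someone who never constricted.

Start at onset, then. What people discard as light reflex can carry differences between patterns from roughly 350–500 ms. Average all three seconds against baseline, and fit a line between about 400 and 650 ms, where a negative slope exposes the constriction. Does it measure experience? The evidence is thin, so include similar patterns that don't seem to move, and gather motion ratings afterwards. Before calling your index perceptual, compare people who did and didn't see the same image move, checking that they held their gaze equally still.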